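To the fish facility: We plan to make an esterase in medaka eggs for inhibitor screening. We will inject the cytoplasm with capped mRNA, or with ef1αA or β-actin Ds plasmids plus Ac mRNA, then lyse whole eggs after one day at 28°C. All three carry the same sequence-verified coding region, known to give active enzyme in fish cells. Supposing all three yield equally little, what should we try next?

Reply: A faulty coding sequence is the natural fear, but yours is already known to work. I would look instead at the single delivery route shared by three different constructs. A common setting can suit one candidate and hold another far below its best. In neuroscience, recorded and simulated grid cells can swap places for the clarity of their activity pattern, depending on which time points are analysed.

Your common setting is the injection site. The cytoplasm is customary for reaching the embryo, but your lysate includes the yolk too, so a tie could conceal a much better producer.

In medaka, that producer is the ef1αA plasmid. In yolk it gives about 3.5 times its cytoplasmic reporter activity, whereas the other two gain little or nothing. Ask us for 2–4 nL into the yolk of one-cell eggs, with 10 ng/µL ef1αA plasmid and 100 ng/µL Ac mRNA. Order a quarter more eggs to cover lower survival, keep the one-day harvest, and confirm the gain with your esterase.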